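A cultured neuron that fires briskly just after an electrode is sealed onto its neighbour might be judged naturally excitable. Yet the electrode's arrival can set off a calcium wave that leaves nearby cells easier to trigger for minutes. The experimenter has supplied some of the liveliness.

Microscopists meet something similar in Tetrahymena, a single-celled swimmer. The longer the cells are immobilized on a slide, the more of them contain big, vesicle-packed structures that could pass for ordinary anatomy but may be a sign of stress. In both settings, getting ready to look can alter what is seen.

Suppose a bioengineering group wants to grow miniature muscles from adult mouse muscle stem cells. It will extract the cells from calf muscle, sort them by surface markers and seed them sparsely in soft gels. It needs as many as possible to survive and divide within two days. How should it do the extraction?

Extraction is another disturbance that cells live through and can react to. Breaking up the tissue provides the jolt, as the electrode does, and the customary 90 minutes in enzymes prolongs the exposure, like an ageing slide. Growth would suffer, and a perfectly good gel might take the blame. Waiting, which restores the neurons, won't bring back dead cells, and discarding affected ones wastes scarce material.

In muscle stem cells the trouble is known: digestion switches on two stress enzymes, p38 and JNK, undermining survival and regenerative ability before culture even starts. The group should inhibit both from harvest through sorting, using 10 µM SB202190 with 2.5 µM SP600125, diluted tenfold for harvest and washes. It should digest for 20 minutes, remove the freed cells to ice, and give the remainder only 20 more.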